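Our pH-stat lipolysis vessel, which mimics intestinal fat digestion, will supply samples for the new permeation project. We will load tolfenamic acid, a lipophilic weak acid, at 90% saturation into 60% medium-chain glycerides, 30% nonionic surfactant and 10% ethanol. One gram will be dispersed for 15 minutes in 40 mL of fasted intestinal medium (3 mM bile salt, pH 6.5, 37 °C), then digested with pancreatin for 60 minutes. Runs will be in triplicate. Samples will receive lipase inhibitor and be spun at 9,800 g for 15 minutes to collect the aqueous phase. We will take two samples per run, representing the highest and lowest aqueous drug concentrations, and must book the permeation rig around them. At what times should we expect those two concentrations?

What counts as aqueous depends on what your spin removes. This much surfactant should give a very fine emulsion, which stays in the supernatant with its drug, so the concentration before digestion should be near its ceiling. Lipase then dismantles a carrier that is already 90% saturated, and the concentration should drop.

Must it keep dropping for the whole hour? Medium-chain glycerides digest rapidly, so the mixture at five minutes may differ greatly from the final one, but that does not tell me which holds more drug. It took experiments to show that a lipophilic acid tends to leave the aqueous phase almost at once, into a transient dense oil and some solid, before partly returning. Early digestion products may briefly overwhelm the medium, though that explanation is unconfirmed.

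Expect your maximum immediately before adding enzyme and your minimum roughly 5 minutes into digestion. Pipette clear of the oil just above the pellet, and compare 5, 15 and 60 minutes once before booking. The evidence is narrow, but it suits your formulation, so I am reasonably confident.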